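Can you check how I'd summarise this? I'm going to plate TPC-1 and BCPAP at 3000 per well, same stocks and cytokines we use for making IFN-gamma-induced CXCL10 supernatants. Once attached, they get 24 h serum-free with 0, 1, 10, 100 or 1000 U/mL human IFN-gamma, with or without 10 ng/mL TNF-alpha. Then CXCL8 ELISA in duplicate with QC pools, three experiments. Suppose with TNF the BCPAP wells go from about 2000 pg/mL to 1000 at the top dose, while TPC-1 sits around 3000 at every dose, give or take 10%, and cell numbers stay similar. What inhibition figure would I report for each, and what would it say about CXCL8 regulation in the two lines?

Percentage inhibition should be calculated against TNF-alpha alone within each line and experiment, as 100 × (1 − CXCL8 with both cytokines/CXCL8 with TNF-alpha alone). Similar cell numbers make cell loss an unlikely explanation for a halving.

Reading a flat curve as evidence about CXCL8 relies on the cells being able to respond to interferon, a property that tumour lines can lose. Here, however, the same cell stocks and cytokines are used to produce IFN-gamma-induced CXCL10, which supports both active cytokine and functional signalling. Serum-free medium would have to abolish that response even at 1000 U/mL, which is unlikely. CXCL10 could be measured in spare supernatant to document it under these exact conditions.

The ELISA also relies on samples lying within its working range. A concentration of 3000 pg/mL exceeds the top standard of many CXCL8 kits, so saturation could hide a decline in undiluted samples. With ordinary dilution onto the standard curve and acceptable QC pools, it would not conceal a twofold change.

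Report about 50% inhibition of TNF-stimulated CXCL8 secretion in BCPAP at 1000 U/mL, and no detectable inhibition in TPC-1, approximately 0% with variation of about 10%, across the tested range. Calculate the uncertainty from the three experiments. The BCPAP figure is the effect at the highest dose and does not establish a plateau or a fitted IC50. The result indicates that CXCL8 is regulated differently in the two lines: over 24 hours, IFN-gamma suppresses its TNF-stimulated secretion in BCPAP, whereas secretion in TPC-1 resists suppression despite the cells being otherwise interferon-responsive. The mechanism remains open, since two lines cannot tie the difference to their driver mutations.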